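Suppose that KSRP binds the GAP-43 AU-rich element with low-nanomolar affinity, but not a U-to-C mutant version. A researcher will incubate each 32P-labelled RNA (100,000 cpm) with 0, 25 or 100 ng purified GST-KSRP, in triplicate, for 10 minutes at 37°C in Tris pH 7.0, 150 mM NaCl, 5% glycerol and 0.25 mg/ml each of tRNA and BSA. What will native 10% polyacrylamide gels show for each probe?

Start with the amounts. GST-KSRP is roughly 100 kDa, so in an assumed 20 µl reaction you have about 12 or 50 nM protein. At typical specific activities, your probe is roughly 1–20 fmol, or at most about 1 nM. Protein is therefore in excess and above a low-nanomolar Kd, and ten minutes should suffice for binding.

You might wonder whether GST itself could shift the RNA. It has no appreciable RNA affinity, and it would have to hold the probe against roughly 10 µM tRNA, at least a ten-thousandfold excess, in 150 mM salt. It also would not explain discrimination between your probes. A GST-only lane can confirm this. The tRNA may weaken apparent KSRP binding somewhat, but is unlikely to abolish specific recognition.

You should see only fast-running free RNA for both probes without protein. The wild-type probe should give a clear shifted band at 25 ng and a stronger, possibly near-complete shift at 100 ng, with corresponding loss of free RNA. The large complex will sit near the top of a 10% gel, and saturation may make the increase less than fourfold. The mutant should remain essentially unshifted at both doses.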